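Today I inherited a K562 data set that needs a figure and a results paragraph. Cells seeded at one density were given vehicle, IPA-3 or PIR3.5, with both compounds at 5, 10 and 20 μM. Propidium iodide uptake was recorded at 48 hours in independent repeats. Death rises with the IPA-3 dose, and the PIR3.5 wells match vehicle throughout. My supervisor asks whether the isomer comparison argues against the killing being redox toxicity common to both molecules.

Before leaning on PIR3.5, I should remember when it misleads. In certain lines, notably HL-60, it is much more lethal than IPA-3, so treating it as background greatly overstates the nonspecific death. Here it sits at vehicle level across the dose range, in the same cells, at the same density and for the same time as IPA-3. That is exactly what a usable control needs to show, so I can do the standard comparison.

First, I will apply the same gates to every file, excluding debris and doublets while keeping the shrunken dead cells.

Second, I will calculate the percentage of propidium iodide-positive cells in each well and average the technical replicates, so that each independent repeat contributes one value per condition.

Third, I will plot both compounds against dose, showing the vehicle baseline and the individual repeats.

Fourth, I will take the difference between IPA-3 and PIR3.5 at each dose within each repeat and report its mean with a confidence interval.

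Fifth, I will put the line, seeding density and duration in the legend and label the axis as concentration in the medium. Differences in accumulation would matter if I were ranking lines or mixing densities, but this question involves one line at one density. Nominal doses will do.

Finally, I will answer the question as asked. Provided the difference holds across repeats, the paragraph will say that IPA-3 killed these cells under conditions in which its PAK-inactive isomer did not, which argues against shared redox toxicity. It will stop short of saying that PAK inhibition caused the death, since that separate claim would need an independent way of suppressing the kinase. The figure requires no new experiments, and I can start on it now.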